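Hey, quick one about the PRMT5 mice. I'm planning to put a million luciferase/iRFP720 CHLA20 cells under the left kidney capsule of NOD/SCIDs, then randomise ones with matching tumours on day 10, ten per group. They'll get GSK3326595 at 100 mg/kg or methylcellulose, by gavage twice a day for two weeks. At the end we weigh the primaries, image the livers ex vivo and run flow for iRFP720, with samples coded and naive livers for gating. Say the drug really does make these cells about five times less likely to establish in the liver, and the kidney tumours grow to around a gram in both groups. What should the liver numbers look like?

The liver is seeded from the kidney tumour, so I'd first ask whether the treated mice simply have less tumour shedding cells. But yours start matched and both finish at around a gram, so the source is comparable, and any modest difference in growth along the way is very unlikely to account for fivefold. The liver readouts should therefore track establishment. Individual mice will scatter widely and may overlap, so compare groups on a log scale. Expect treated livers to average roughly a fifth of the control iRFP720-positive count, with a similar drop in background-subtracted luminescence, giving about 80% less liver burden despite equal primary weights.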